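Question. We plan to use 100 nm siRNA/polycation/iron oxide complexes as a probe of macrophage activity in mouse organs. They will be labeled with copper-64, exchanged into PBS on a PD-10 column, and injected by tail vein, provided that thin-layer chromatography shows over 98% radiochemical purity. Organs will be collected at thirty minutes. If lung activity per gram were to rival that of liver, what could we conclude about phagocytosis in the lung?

Model answer. Injecting unbound copper is the obvious concern, but the purity requirement already excludes any substantial amount.

Less secure is the assumption that a probe held together by charge leaves purification at the size at which it entered. Cleanup can drive such particles into clusters, probably because they contact a resin while salt weakens their mutual repulsion. The label stays attached, so a purity test gives no warning.

For these complexes, PD-10 elution in PBS can create a second population around a micron or two across. Such aggregates can be caught in the lung, the first capillary bed downstream of the tail vein, without any cell engulfing them. The counts would then overstate phagocytosis. We could conclude that label reached the lung, but not that macrophages took it up.

Since the desalting step can itself produce aggregates, pass the pooled fractions through a sterile 0.22 µm PVDF filter before injection, expecting to keep about 80%. Rehearse with nonradioactive copper, and require a single size population with a polydispersity index below about 0.3. Filtration should reduce trapping, although that benefit is inferred from particle size, and assigning any remaining signal to macrophages would still need tissue sections. Measure activity and particle concentration in the filtrate, then give each mouse a volume equal to dose per kilogram × body mass ÷ filtrate concentration.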